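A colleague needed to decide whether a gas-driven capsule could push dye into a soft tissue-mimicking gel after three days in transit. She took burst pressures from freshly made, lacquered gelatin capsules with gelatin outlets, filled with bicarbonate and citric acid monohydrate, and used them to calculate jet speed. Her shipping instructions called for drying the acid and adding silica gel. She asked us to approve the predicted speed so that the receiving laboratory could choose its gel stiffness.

The prediction would overstate the jet speed, because the shipped capsules would burst more weakly than those she measured. Drying removes water that helps the powder react inside a nearly watertight shell. Gas forms more slowly, and the immersed outlet appears to weaken in the meantime. Expect to lose somewhat over half the pressure. Ideal jet speed is the square root of twice the pressure difference divided by liquid density, so it would drop by roughly a third.

She should revise the preparation before recalculating.

1. Keep the monohydrate as it comes, with 1.2 parts bicarbonate to each part of acid by mass. A size 000 capsule takes about 420 mg of the blend.
2. Do all mixing, filling and seam sealing at 15–19% relative humidity, using UV-curing glue.
3. Enclose that same air with the capsules in heat-sealed foil.
4. Ship at room temperature and omit the silica gel, since chilling and desiccant both encourage cracking.

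This should preserve pressure for about three days, though firing will be delayed. If the recipients also need unchanged timing, she should retain the dry air and vacuum-dry the acid for three nights at 55 °C. She must then replace the lacquer beside the powder with more permeable polyurethane and, crucially, protect the body and outlet with an enteric polymer that dissolves above pH 5.5. Three dips at 7% in ethanol are needed. The recipients should let pressure develop for 30 minutes in simulated gastric fluid before moving to intestinal fluid, as an hour in acid risks rupture.

Neither route is widely tested. She should obtain pressure curves from at least five fresh and five stored capsules of the final design, recording humidity at assembly, lag, slope and where each fails. Caked powder with perforated walls suggests early reaction, whereas a long wait with undamaged walls suggests water shortage. Only outlet bursts from the stored group should feed the speed calculation and the choice of gel, with other failures reported alongside.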